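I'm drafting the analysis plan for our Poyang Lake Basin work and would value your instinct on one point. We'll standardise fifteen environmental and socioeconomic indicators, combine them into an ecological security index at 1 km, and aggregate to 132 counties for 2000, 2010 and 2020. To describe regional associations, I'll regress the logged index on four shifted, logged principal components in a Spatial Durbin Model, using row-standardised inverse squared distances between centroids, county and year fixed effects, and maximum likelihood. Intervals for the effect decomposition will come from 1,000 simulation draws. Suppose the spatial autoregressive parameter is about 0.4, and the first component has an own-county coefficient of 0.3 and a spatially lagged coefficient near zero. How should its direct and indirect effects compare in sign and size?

The decomposition follows from how the model passes a change between counties. With the lagged coefficient near zero, a rise in the first component raises the local index through the 0.3 coefficient, and the autoregressive term carries part of that to neighbours, then to their neighbours, with a little returning home. Because your weights are row-standardised, the average total effect is the sum of the two coefficients divided by one minus the autoregressive parameter, or 0.3/0.6 = 0.5.

The direct effect is 0.3 plus the returning feedback. That needs at least two steps, so its leading term is 0.3 times 0.16 times the average round-trip weight. Taking that weight as roughly 0.05 to 0.2 adds only about 0.01 or less. The remainder of the total is indirect.

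One fair concern is that centroid distance may not capture connections along rivers or across shared borders. Another matrix could shift the fitted coefficients, but reversing the indirect effect would require the autoregressive parameter to turn negative or the lagged coefficient to fall below about −0.12, holding the other values fixed. Inverse squared distance already favours nearby counties, which are largely the bordering ones, so I wouldn't expect so large a shift. Your fixed effects also absorb stable geography and basin-wide changes. A contiguity matrix is a reasonable sensitivity check, but at your stated coefficients the choice barely changes the split.

Expect both effects to be positive, with the direct effect about 0.31 and the indirect about 0.19, or roughly 60% as large. A near-zero lagged coefficient therefore still gives an appreciable spillover. That indirect figure is summed over all other counties, and its simulated interval will probably be wider. Report both as associations, expressed as elasticities with respect to the shifted component score.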